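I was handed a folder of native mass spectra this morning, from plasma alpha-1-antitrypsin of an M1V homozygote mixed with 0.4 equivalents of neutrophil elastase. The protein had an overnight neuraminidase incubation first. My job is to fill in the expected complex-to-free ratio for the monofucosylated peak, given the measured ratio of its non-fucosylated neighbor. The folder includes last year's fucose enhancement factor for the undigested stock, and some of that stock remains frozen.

My first thought is to multiply by last year's factor, since neuraminidase does not remove fucose. But that assumes the fucose does the work itself. Core fucose at Asn271 seems instead to reposition the outer arms, whose tips can reach the reactive center loop. That explanation is inferred, but the practical consequence is established: desialylated M1V loses the whole advantage. Multiplying would inflate my prediction, so I will enter the neighbor's ratio unchanged.

I should still check our material. I will thaw the stock, digest half, and give both halves 0.4 equivalents of elastase, on three independent occasions. I need to verify digestion carefully, because a surviving sialic acid weighs almost the same as two fucoses. For each pair 146 Da apart, I will divide the fucosylated form's complex-to-free ratio by its partner's. If the digested quotient and its uncertainty sit within our tolerance around one, my entry stands. If it is higher, I will look for residual sialic acid or adducts.

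I will label the entry "desialylated M1V only," because another protein or variant needs its own check.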